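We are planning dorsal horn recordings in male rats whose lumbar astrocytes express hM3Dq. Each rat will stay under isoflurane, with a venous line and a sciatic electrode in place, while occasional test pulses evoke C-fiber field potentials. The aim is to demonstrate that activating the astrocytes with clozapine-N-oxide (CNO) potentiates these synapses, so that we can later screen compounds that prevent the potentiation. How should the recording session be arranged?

The usual approach is to record a baseline, inject CNO and wait, but in this preparation that weakens C-fiber synapses for hours. The compound screen would have no potentiation to act on.

The right protocol follows from what determines the recorded change. The field potential reports the strength of C-fiber synapses. CNO activates the astrocytes, and input from low-threshold Aβ touch fibers during that activation sets the direction in which the synapses move. Activation alone gives weakening, whereas activation together with Aβ stimulation gives strengthening.

Now consider what each animal receives. A freely moving rat supplies its own touch input, and CNO makes it mechanically hypersensitive. A rat lying untouched under deep isoflurane during dosing shows no hypersensitivity after waking, probably for lack of that input. Your rat will also be lying still, and occasional test pulses are no substitute for a sustained train. You must therefore deliver Aβ activity yourself, while the astrocytes are being activated.

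1. Calibrate the sciatic stimulus to recruit Aβ fibers without recruiting C fibers. Use 0.1 ms pulses, start at 100 mV and adjust for your preparation.
2. Record a stable baseline of C-fiber potentials with your normal test pulses.
3. Give CNO at 3 mg/kg intravenously and pair it with 50 Hz stimulation at the calibrated intensity for five minutes. This overlap is the step that decides the outcome.
4. Resume the test pulses and express each response as a percentage of that animal's baseline.
5. Give control-vector rats the same CNO and stimulation. The train by itself leaves synaptic strength unchanged, so strengthening confined to the hM3Dq rats can be attributed to the pairing with astrocyte activation.
6. Include hM3Dq rats given CNO alone if you want to show both directions.

Use CNO paired with the five-minute Aβ train as the induction protocol for the demonstration and for every compound you screen.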